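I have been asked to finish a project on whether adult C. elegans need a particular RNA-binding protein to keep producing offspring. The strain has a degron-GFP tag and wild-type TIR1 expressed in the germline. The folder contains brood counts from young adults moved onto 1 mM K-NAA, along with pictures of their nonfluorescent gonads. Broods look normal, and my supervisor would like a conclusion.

I can't call this negative yet. In larvae, IAA and K-NAA sometimes yield different phenotypes, and losing GFP doesn't reveal which will hit harder. That evidence is slim and may not carry over to adults, so I'll check directly. I'll count broods on each auxin separately at 4 mM, comparing IAA with matched ethanol and K-NAA with plain agar. The TIR1-only parent gets every treatment too. A repeatable, tag-dependent drop on either counts. I'll report no detectable requirement only if both clear the signal and leave broods normal.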